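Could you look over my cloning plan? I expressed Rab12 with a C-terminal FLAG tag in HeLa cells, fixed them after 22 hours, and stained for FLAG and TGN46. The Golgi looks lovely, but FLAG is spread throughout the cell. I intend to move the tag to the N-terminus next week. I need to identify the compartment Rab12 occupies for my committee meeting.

Try your existing plasmid once more before cloning. Excess soluble Rab12 gets fixed in place and can conceal the Golgi pool. An N-terminal tag is safer for C-terminal prenylation, but it leaves that haze. The useful change is to drain the cytosol before adding fixative.

Chill a buffer of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, plus a 5× batch. Rinse live transfected cells twice in 1×, then leave them on ice for 5 minutes in 1× containing 40 µg/mL digitonin. This perforates the cell surface while mostly sparing organelles. Rinse in 1×, soak for 5 minutes in 5×, and rinse in 1× again. Now fix and stain as before.

Not every lab gets the same outcome, so include directly fixed and untransfected coverslips. Look for FLAG on a normally shaped Golgi, in transfected cells only. If everything vanishes, replace the 5× soak with 1×. Tell your committee that this shows extraction-resistant Rab12 and does not establish normal prenylation.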